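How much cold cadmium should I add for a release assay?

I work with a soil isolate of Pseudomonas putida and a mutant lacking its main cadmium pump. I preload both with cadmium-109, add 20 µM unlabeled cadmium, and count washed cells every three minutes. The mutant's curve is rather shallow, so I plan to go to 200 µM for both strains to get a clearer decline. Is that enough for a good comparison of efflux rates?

It could make the curve shallower. Your cold cadmium enters the cells too, and once it arrives faster than they can export it, it may inhibit them and dilute the internal label. Close to the inhibitory concentration, going up tenfold can cost you around two fifths of the measured rate. Set the dose this way instead.

1. Grow both strains across a cadmium series and find the concentration that halves growth, the IC50. This matters most, because a pump mutant can be over a hundred times more sensitive. Begin at about a tenth of each strain's value, keeping a large excess over tracer. Even 20 µM may be too much.

2. Work out how much tracer uptake continues, using (Km + L)/(Km + L + U), with uptake constant Km, tracer concentration L and chase concentration U. A chase equal to Km leaves about half, so you would be measuring net loss. Add a separate EDTA chase, starting at 100 µM, to curb uptake without supplying cadmium.

3. Send cells taken before and after each chase for ICP-MS. Counts alone will never show you a cell filling with cold metal. Parallel cells loaded with an enriched stable isotope provide both total cadmium and retained label.

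4. Fit C(t) = C0 × exp(−kt). The initial rate is k × C0, but it is inflated if fitted C0 exceeds the load you measured. Compare k and the retained fraction too, and include a tube with no chase.

5. Run several doses per strain. Slower loss together with a steep rise in total cadmium means you should drop the dose. Don't report it as reduced total export, since you only see the labeled share of what leaves.

This advice rests on limited zinc work in one species, with inhibition, dilution and surface binding unresolved. Step 5 checks whether it holds for cadmium, and your wild type may show no slowdown.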